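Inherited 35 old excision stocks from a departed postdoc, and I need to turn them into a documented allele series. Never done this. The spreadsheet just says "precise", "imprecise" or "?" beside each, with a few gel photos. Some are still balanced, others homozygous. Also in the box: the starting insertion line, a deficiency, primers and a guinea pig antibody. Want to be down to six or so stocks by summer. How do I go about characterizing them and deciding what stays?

I'd treat the labels as guesses, genotype all 35, and choose by protein, phenotype and sequenced breakpoints. Keep the old numbers, and discard nothing until you've finished.

First map the primers and insertion site, and check what the deficiency removes. Cross each stock to the deficiency, scoring viability, fertility and visible phenotypes among non-balancer progeny. Meanwhile, PCR across the site from homozygotes or those hemizygotes (larvae if necessary), since a balancer contributes a wild-type band. Include wild type and the starting insertion. For blanks, check the DNA with a control amplicon, use element-end primers to detect remnants, and step outwards 1 to 2 kb at a time until you span the lesion. Sequence every junction, including the "precise" ones.

Find out which region the antibody recognizes and test it on wild type and a known null or homozygous deficiency embryos. If it's specific, blot or stain all 35 as homozygotes or hemizygotes, since even a clean excision site can hide a lesion elsewhere in the gene. If a "precise" line reproducibly lacks protein over the deficiency, keep it and sequence the whole locus, introns included, against the starting line. A stock that's homozygous lethal but fine over the deficiency probably carries a second hit.

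I'd keep one sequenced precise excision with normal protein and phenotype, two independent nulls that spare neighbouring genes, one or two hypomorphs and the starting insertion. Hold on to the deficiency too unless you can reorder it. Rank alleles by severity over the deficiency, and confirm with transheterozygotes or rescue.

Allow two to three months. Record breakpoints with genome release, protein result and phenotype for each, keep duplicate vials, and freeze flies from everything you discard.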